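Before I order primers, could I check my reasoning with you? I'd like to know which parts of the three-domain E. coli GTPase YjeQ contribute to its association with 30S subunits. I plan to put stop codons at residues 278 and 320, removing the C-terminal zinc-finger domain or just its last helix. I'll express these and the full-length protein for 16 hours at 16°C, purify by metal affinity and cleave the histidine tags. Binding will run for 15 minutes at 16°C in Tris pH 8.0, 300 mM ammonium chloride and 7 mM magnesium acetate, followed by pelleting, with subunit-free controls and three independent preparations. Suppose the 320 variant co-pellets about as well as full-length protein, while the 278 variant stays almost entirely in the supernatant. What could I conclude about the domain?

Let's start with what we are removing. YjeQ has about 350 residues, so stopping at 278 removes roughly 70, including the zinc-binding cluster, while stopping at 320 removes roughly 30 and keeps that cluster. Both retain the OB-fold and GTPase domains. A protein of 30–40 kDa sediments at roughly 3S, against 30S for the subunit, so pelleting separates them well, and our subunit-free controls will expose aggregation.

Could the shorter protein simply be misfolded? Most of it would have to be inactive to lose nearly all binding. We are cutting near a domain boundary, expressing in the cold and recovering protein that stays soluble, so wholesale misfolding is the less likely reading. Gel filtration and a melting curve or nucleotide-binding measurement would support that.

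Next we set affinity against concentration. Suppose we use roughly 1 μM subunits and somewhat less protein. Dissociation constants of 30 and 150 nM would both give upwards of about 80% binding, whereas less than 10% binding implies roughly 10 μM or weaker. Similar pellets could therefore hide a modest contribution from the helix, but an almost empty pellet indicates a substantial defect. Even a slowish association rate of 10⁴ per molar per second equilibrates within a few minutes, so 15 minutes is enough.

Could 300 mM ammonium chloride and a long spin strip off weak complexes? They could, so we cannot claim zero affinity. However, full-length protein and the 320 variant survive the same treatment, so the contrast stands. We should keep nucleotide conditions identical, ideally with GMP-PNP, which favours binding.

We could conclude that the zinc-finger domain is needed for stable 30S association under these conditions, while its last helix is dispensable. That points to residues 278–319, although it does not prove direct contact or exclude another function for the helix. The design is sound, so go ahead and order the primers.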